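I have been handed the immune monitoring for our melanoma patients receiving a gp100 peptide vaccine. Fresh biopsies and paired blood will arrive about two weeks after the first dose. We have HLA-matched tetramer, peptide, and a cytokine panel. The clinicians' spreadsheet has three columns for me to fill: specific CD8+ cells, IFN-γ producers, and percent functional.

That third column worries me. Since gp100 is self, newly primed biopsy cells might bind tetramer too weakly to register yet respond to saturating peptide. Dividing by tetramer counts would flatter them.

I'll report both frequencies after background subtraction, plus tetramer divided by IFN-γ. Below one in biopsy and around one in blood would suggest missed cells. The support is narrow and from mice, so I must check our patients.

For function, I'll compare peptide titrations, IFN-γ per responder, and CD107a with blood, remembering that blood may be partly impaired too.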